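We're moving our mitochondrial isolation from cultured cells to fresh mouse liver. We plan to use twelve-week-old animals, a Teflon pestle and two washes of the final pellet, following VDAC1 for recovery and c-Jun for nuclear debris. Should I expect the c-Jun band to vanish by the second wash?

You are carrying a marker into new material and trusting it to label just one thing. Any unsuspected bearer then gets counted as your target. Immunologists meet this in the brown fat of chilled mice, where cells counted as macrophages by the marker F4/80 include dendritic cells.

If your mitochondria contain their own c-Jun, the band should persist alongside VDAC1, and you could wash away yield chasing debris that isn't there. That is only a suspicion for mouse liver, but c-Jun and Jun-D do occupy mitochondria in human HepG2 cells.

Neither band can therefore prove contamination. Probe 15–20 µg from each stage for histone H3, with a nuclear lane as a positive control. If H3 disappears from the pellet while c-Jun stays, stop washing for nuclear debris.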